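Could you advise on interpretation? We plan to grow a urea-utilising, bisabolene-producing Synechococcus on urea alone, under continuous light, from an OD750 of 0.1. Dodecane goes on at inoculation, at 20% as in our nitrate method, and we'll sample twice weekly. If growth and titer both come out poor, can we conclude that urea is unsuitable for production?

You're carrying an additive into conditions where it hasn't been vetted, and what cells shrug off in one setting can hurt in another. Neuroblastoma cells largely withstand oxygen deprivation without serum but are injured with it, probably because serum raises their energy needs.

Your nitrate experience could likewise conceal a solvent sensitivity, and you would reject urea over a fixable problem. I can only suspect this in Synechococcus. In Cyanothece PCC 7425, though, dodecane that is almost harmless on nitrate inhibits dilute urea cultures, by an unknown mechanism, and the setback outweighs the early trapping.

Retest tolerance whenever you change medium. Compare immediate, 72-hour and no overlay in triplicate, on urea and on nitrate at equal nitrogen. If overlaid cultures lag behind their solvent-free controls, wait about 72 hours before adding dodecane, and judge urea by total bisabolene per culture volume.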